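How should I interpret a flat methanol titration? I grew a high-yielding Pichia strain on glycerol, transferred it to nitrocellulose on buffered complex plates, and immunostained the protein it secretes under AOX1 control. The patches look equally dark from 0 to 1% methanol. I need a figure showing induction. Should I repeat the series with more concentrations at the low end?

Accepted answer: Extra low doses will not help when zero is already fully dark. Strong secretors can look like this, probably because modest derepression after glycerol deposits enough protein to saturate detection. That explanation is untested, so compare serially diluted supernatants from induced and uninduced cultures of matched density by Western blot. Use that comparison for your figure, since equally dark patches do not establish equal expression. If you need a gradient on membranes, try a weak secretor across roughly 0.05–0.2% methanol. Either way, your negative control should be an empty-vector strain.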